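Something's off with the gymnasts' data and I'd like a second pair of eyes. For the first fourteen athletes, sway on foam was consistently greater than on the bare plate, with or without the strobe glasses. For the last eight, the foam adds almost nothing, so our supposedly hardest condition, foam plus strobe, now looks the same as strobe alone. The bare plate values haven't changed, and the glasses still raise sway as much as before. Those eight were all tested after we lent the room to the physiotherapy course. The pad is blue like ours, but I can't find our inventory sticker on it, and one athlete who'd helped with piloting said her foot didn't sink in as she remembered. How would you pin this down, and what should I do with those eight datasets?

Your pad was most likely swapped for a firmer one.

1. Ask the physiotherapy course to look for your stickered pad.
2. Compare both pads' thickness, weight and compression under the same weight on a foot-sized block. If yours is missing, use a new one of the same model.
3. Test three or four people on both pads and the bare plate, zeroing with each pad in place. If the pads behave alike, check foot placement, instructions and foam trial settings.

Keep the eight athletes' bare plate data, including strobe trials. Flag their foam trials and leave them out of the main analysis, since no correction factor is defensible. Ideally, retest them on the original pad, repeating the bare plate trials too. Otherwise, use a mixed model and report the change. Label and keep the suspect pad.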